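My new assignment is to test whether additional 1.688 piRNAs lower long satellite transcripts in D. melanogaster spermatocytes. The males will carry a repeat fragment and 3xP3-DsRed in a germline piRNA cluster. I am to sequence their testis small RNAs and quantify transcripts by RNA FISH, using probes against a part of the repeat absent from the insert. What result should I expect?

The obvious fear is that the probes will detect the insert itself, but they recognise sequence it lacks. What complicates my prediction is the euchromatic promoter lodged in a heterochromatic locus. It could change how local transcripts are made or sorted, and a sequencer would report the resulting small RNAs whether or not they worked.

So I may well see extra piRNA reads with an undiminished FISH signal. I would be tempted to say that more piRNAs don't reduce these transcripts, yet interference from the DsRed cassette would look identical. I can't say how likely that is, with only one construct as precedent and no tested mechanism.

Since a marker can hide the action of an overexpressed insert, a null from these males will have to wait for a retest without it. If there are flanking loxP sites, I'll cross Cre in and then out. If not, I'll delete the cassette by editing or rebuild the allele. After PCR confirms that the fragment survived, I'll repeat FISH and sequencing on matched parental, marked and unmarked males, trusting the unmarked result.

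I'll also try raising the piRNAs from the native repeats. Kipferl loss may itself increase the long transcripts, which makes it awkward for my readout. Before giving it any weight, I need replicated sequencing showing that the small RNAs themselves rise in testes of the genotype I image.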